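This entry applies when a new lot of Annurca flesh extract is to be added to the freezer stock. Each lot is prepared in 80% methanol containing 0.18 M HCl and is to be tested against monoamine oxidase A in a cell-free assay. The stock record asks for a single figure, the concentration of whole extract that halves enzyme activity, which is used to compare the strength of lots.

Extracts of this kind carry thaumatin-like protein, and the fraction containing it inhibits the enzyme. A gel and a separation are therefore needed whenever activity is to be assigned to polyphenols. The stock record assigns it to the extract as a whole, and that figure is valid whichever component inhibits.

1. Use the crude extract, because removing a component would give you the potency of something other than the stored material.
2. Prepare replicate dilutions spanning weak to nearly complete inhibition, so that readings bracket the midpoint.
3. Match methanol content and final pH in the control wells, since solvent and acid can affect the enzyme themselves.
4. Include extract wells without enzyme, so that the sample's own signal can be subtracted.
5. Run a retained lot on the same plate, because variation between assays can pass for a difference between lots.
6. Fit the curve and enter the half-inhibitory concentration as mass of extract per millilitre. Label it as whole-extract activity, so that later users know what was measured.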